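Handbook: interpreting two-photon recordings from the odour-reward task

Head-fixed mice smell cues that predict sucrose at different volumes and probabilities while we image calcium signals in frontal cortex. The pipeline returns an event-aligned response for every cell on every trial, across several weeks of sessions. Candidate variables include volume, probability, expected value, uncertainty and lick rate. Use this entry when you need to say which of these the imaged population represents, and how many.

Cells encoding the same variable point in the same direction, or its opposite, once their responses are centred and scaled. Correlated variables lie close together, so their clusters can merge, and simply taking the best-matching variable set tends to undercount.

1. Average responses by trial type. Pool only sessions with identical trial types and similar cue valuation, splitting bimodal groups and removing outliers, because drift broadens clusters.
2. Centre responses and candidates and scale them to unit length. The candidates' dot products now equal their correlations and show which may merge.
3. Add each response's mirror image, since encoding can have either sign. Decide now whether to exclude two-cluster solutions, which may reflect only mirroring.
4. Run spherical k-means over odd and even cluster counts to obtain partitions U. Compare with category-free simulations, because without real clusters the variables do not describe cell classes.
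5. For every candidate subset, assign responses to the nearest signed variable by cosine similarity, giving V.
6. Compute adjusted mutual information, AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). MI is mutual information, E[MI] its chance expectation and H entropy. Average across pools, weighted by size.
7. Inspect the full grid of cluster and variable counts, and jackknife for stability. Treat the peak as conservative, since the chance correction can penalise even a real addition.
8. Set the count independently. This step matters most for a complete list. Use prior evidence, or add regression variables while each explains at least another 5% of responses.
9. Simulate known variables with your correlations, noise and session variability, and see how many return. Evidence on the shortfall is thin, although tight, well-separated clusters should suffer less.
10. Report the best subset at every size and the variables recurring across pools, so readers can judge identity and number separately.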